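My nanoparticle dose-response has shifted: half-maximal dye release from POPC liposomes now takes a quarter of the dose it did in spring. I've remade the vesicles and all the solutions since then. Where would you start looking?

I'd check the lipid concentration first, since fewer vesicles need fewer particles and normalising to Triton hides the difference. My order would be:

1. Compare raw Triton signals with spring's at the same settings, then assay the lipid and match the old concentration.
2. Check the particle stock, which may have aged, concentrated or released ions. Compare DLS and spectra with earlier records, and test its particle-free filtrate. Replace it if it has changed.
3. Measure pH, salt and osmolality in the new solutions, and rematch them. A hyperosmotic interior makes vesicles easier to rupture. If your particles are citrate-stabilised gold, NaCl can promote leakage without raising the blank, so test for salt dependence in osmotically matched NaCl and sucrose, each with and without particles.
4. Try fresh POPC, especially if blank leakage has risen.

If you have spring data for a control such as melittin, rerun it. A similar shift implicates the vesicles or buffer, while an unchanged curve points to the particles or their response to the new buffer.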